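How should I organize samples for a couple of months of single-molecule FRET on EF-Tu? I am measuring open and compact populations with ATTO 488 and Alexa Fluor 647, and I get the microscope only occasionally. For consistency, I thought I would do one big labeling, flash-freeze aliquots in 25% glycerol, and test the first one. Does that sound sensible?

Label a little before each booking instead, keep it dark on ice, and measure promptly. Even with glycerol, thawing can leave this protein with a population at efficiency 0.9–1 that masquerades as compact. It comes and goes unpredictably, so testing the first aliquot won't clear the others. Freeze backups only. Check each one after equilibration with GDP, comparing its doubly labeled fraction above 0.9 with never-frozen protein, and relabel if the excess is beyond fresh replicate variation. This is bench experience with no established failure rate, so rely on your own controls.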